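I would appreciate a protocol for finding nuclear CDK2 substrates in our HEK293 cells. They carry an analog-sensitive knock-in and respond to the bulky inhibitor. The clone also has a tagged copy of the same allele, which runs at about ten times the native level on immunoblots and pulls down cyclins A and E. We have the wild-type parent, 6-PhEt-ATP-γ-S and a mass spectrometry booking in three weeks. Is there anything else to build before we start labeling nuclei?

You can start with the cells you have. Further engineering becomes an issue when a knock-in supplies only the native amount of kinase, which can suffice for inhibitor experiments yet give too little labeling. Your clone already makes abundant analog-sensitive CDK2 that binds its cyclins, so follow the ordinary procedure.

1. Harvest enough cells for at least two replicates, with roughly 1 mg of nuclear protein in each. Prepare parental nuclei with analog and your clone's nuclei with regular ATP as negative controls.
2. Let the cells swell on ice for 15 minutes in 10 mM HEPES pH 7.4, 10 mM KCl and 2 mM MgCl₂, supplemented with protease inhibitors.
3. Break them with a Dounce homogenizer, collect the nuclei through 30% sucrose at 1,000 × g for 10 minutes, and give them three washes.
4. Take them up in 2 mL of swelling buffer with 0.5 mM MnCl₂ and 100 µM of your analog. Leave out competing ATP and GTP. Rotate at 30°C for two hours, then spin down. These are workable conditions, though not necessarily optimal ones.
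5. React a portion of each sample with p-nitrobenzyl mesylate and probe a blot for thiophosphate ester. Look for signal well above both controls before using your booking.
6. Digest the remainder, capture the labeled peptides and run them. Accept a site only when every replicate contains it and neither control does.
7. Check that familiar CDK2 substrates, such as RB-family proteins, are represented.

At this expression level, some hits may be nonphysiological. Compare them with phosphoproteomics of inhibitor-treated cells that have normal CDK2 levels. Related kinases can hide a response, so include an inhibitor that also covers CDK1. Test the candidates you care most about with purified kinase, and do not rule a protein out just because you did not detect it.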